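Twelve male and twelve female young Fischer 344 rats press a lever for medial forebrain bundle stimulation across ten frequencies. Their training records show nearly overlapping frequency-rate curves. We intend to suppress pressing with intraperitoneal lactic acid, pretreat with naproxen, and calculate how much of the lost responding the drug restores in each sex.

Start with the fitted maximal rate, Rmax. Acid produces a loss D = Rmax before − Rmax after, and fractional reversal is 1 − D(drug)/D(vehicle).

Both losses depend on concentration and on the rat's sensitivity to acid. Training involves no acid, so overlapping baselines cannot reveal that sensitivity. Fischer 344 females need roughly a third of the male concentration for the same loss. One shared solution therefore gives males a milder, more easily reversed challenge, and naproxen could look male-specific.

It follows that D(vehicle) is the quantity to match. Pilot ascending concentrations within each sex until the losses are similar and partial, expecting about 1.8% for females and 5.4% for males at 1 ml/kg. Because concentration now varies with sex, estimate reversal separately.

The subtraction also assumes an intact starting rate. In females, 5.4% can nearly abolish pressing and leave it depressed two weeks later. Avoid that exposure, and require every rat to regain its original baseline before retesting.

Evidence on recovery is thin and laboratories disagree about the sex difference, so let your pilot set the values.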